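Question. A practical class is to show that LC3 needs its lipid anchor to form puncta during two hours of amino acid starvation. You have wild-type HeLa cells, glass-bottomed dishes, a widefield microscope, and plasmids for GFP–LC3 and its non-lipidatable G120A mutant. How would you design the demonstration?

Model answer. Any reporter here shares the cell with a native counterpart, and a rival for the same site can make real binding look weak. Added quinone does this to fungicides that occupy a respiratory enzyme's quinone site. With unfamiliar stimuli, endogenous lipidated LC3 may similarly hide recruitment of G120A. That requires a lipid-independent route to hide, however, and recruitment during ordinary starvation is already known to depend on lipidation.

The wild-type cells are therefore sufficient. Express each reporter separately, give each either full medium or two hours of starvation, and subtract fed from starved puncta per cell. Expect an increase with GFP–LC3 and none with G120A.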